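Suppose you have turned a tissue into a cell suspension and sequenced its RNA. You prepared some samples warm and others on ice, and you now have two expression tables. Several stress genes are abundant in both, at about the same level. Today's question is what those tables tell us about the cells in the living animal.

A transcript count does not record when the transcript was made. RNA from the animal and RNA made in your tube add up to one number. Chilling reduces the second contribution, yet cells on ice can still switch on heat shock genes, and cold triggers some genes of its own. Subtract one table from the other, and any shared response cancels. Your matching genes therefore remain of unknown origin. We have evidence from only one system, so I cannot tell you how much you would miss.

To find out, give new RNA a timestamp. Put 10 millimolar 4-thiouridine in the dissociation buffers for about half an hour, away from light. Treat with iodoacetamide, and labeled positions will be sequenced as C instead of T. For each gene, calculate the fraction of T bases converted, and look for values at least five standard deviations above the average gene.

You need two controls. An unlabeled digest shows background errors. An intact animal, labeled equally long and then homogenized, shows which genes turn over quickly anyway. Genes that stand out only in the labeled digest are the ones you attribute to preparation.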